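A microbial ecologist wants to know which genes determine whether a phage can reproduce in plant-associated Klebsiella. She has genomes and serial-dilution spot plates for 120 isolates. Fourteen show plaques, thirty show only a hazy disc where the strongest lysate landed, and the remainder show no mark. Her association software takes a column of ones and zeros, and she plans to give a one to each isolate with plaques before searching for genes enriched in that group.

The gene search depends on what that column measures, so begin with how a one arises. A phage must produce progeny, and those progeny must spread through enough infection cycles to leave a visible hole before the lawn matures. Plaques therefore imply reproduction, but their absence could mean failure at either stage.

A hazy disc does not tell us which. It can reflect reproduction with poor spread, or non-productive effects such as capsule digestion, abortive infection and lysis from without.

Let P be the number of isolates with plaques, Z the number with discs only, and f the fraction of those supporting reproduction. The number of hosts in these two groups is

H = P + fZ = 14 + 30f.

Her coding assumes f = 0. If f were one fifth, six of twenty hosts would sit in the negative group, weakening true associations and potentially favouring genes for plaque visibility. That fraction is plausible, though thinly supported and not transferable between collections. Coding every disc as a one assumes f = 1 and would probably mislabel even more isolates.

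She needs to know which isolates are hosts, so she must measure reproduction without requiring spread through agar.

1. Infect exponential broth cultures of all thirty at about 0.1 phage per cell and measure the initial titre, T0.
2. Shake for 24 hours at their usual growth temperature, including cell-free phage, uninfected isolates and the infected propagation strain as controls.
3. Remove bacteria and measure T24, counting both titres on the propagation strain.
4. Calculate log10(T24/T0) in two or more independent experiments with duplicates.
5. Assign a one for reproducible increases beyond titration error and cell-free drift, noting the assay. Repeat borderline cases.

The other tested isolates receive a zero, meaning that no amplification was detected under these conditions. Any disc-only isolate left untested should enter the gene search as a missing value.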